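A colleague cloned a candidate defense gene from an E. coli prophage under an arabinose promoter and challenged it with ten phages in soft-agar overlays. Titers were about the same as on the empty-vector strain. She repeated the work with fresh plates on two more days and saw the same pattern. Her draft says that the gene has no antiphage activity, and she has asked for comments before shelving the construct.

The plates support only the statement "no reduction in plating efficiency." A plaque counts once whether its infections release many progeny or just enough to keep spreading. A defense that cuts yield fivefold could leave the counts intact while causing a 125-fold deficit over three cycles. Extra days of plating share that blind spot. Before shelving the gene, she should measure how much each of the ten phages multiplies in broth.

1. Grow the candidate and empty-vector strains to the same exponential-phase density with identical arabinose induction. Check that the gene does not slow growth, which could lower yield by itself.
2. Give both cultures the same dose, starting at 0.001 to 0.01 phage per cell so that several cycles can occur. Put that dose into cell-free broth to measure input.
3. Shake for roughly three hours. Use a pilot time course for each phage to find conditions where the control has amplified at least a hundredfold and is still rising. After it levels off, inhibited phage can catch up.
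4. Remove the cells and titer everything on one permissive strain without the defense, so that the gene cannot affect counting.
5. Calculate R = final titer / input titer and log protection = log10(control R / candidate R). Give the mean and uncertainty from at least three biological replicates.

If the control amplifies well, a candidate R near or below one means no net replication, and a higher R that stays reproducibly below the control means partial defense. A control that hardly amplifies tells her nothing.

The advantage of broth is documented for just one abortive-infection family in enteric bacteria, so her gene may still prove negative. She should present both assays and write "no defense detected" only where neither shows an effect. Claiming abortive infection would take a further test at about five phages per cell, showing that cells die while releasing few progeny.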